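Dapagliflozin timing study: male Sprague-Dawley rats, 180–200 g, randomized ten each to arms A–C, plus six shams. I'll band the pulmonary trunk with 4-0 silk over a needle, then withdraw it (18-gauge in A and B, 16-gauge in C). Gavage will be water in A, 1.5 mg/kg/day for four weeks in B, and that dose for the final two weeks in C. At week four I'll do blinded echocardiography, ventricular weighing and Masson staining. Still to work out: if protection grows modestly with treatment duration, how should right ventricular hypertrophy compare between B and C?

If this study gave a misleading answer despite randomization, healthy shams and blinded measurements, the likely source would be the load set at surgery. Hand-tied bands vary, but with a common needle and allocation concealed from the surgeon, that variation mainly adds scatter and should not favour an arm.

The needle sizes, however, differ systematically. An 18-gauge needle is about 1.27 mm across and a 16-gauge about 1.65 mm, so C receives an opening roughly 70% larger in area. At equal flow, the gradient scales approximately with the inverse square of area, giving C roughly a third of the gradient in B. Wall thickness and flow adaptation will alter that figure, but the lighter load lasts all four weeks and should outweigh a modest benefit from two extra weeks of drug.

C should therefore show less right ventricular hypertrophy than B, and probably less fibrosis, even if longer treatment truly protects better. This could be misread as late treatment being superior. Only A versus B isolates the drug effect. All banded arms should use the same gauge, with Doppler gradients checked early after surgery. If C must keep the 16-gauge band, it needs matching vehicle and four-week treatment arms.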